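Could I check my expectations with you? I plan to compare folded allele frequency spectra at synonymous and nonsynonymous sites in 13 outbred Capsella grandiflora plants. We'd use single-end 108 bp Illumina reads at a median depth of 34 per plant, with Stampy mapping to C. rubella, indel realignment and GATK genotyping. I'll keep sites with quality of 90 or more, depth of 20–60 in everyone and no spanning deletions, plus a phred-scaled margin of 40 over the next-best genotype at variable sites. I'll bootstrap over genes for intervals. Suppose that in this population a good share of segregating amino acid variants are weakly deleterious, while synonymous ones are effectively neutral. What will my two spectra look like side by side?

Weak purifying selection lets amino acid variants appear but seldom lets them become common. The question is whether any processing step could erase or imitate that signature.

Extraction and shearing can oxidise bases, and library PCR and sequencing add miscalls. False variants would mostly be singletons and would weigh more heavily on the less diverse nonsynonymous class. However, a true heterozygote at this depth has roughly 17 reads per allele, whereas damage usually affects one or two. Mimicking selection would require false calls to make up a sizeable share of singletons, which is unlikely with a genotype margin of 40 in such a diverse species.

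Mapping to C. rubella can favour reference alleles or collapse paralogues, creating spurious intermediate-frequency variants. The species are very close, though, and Stampy tolerates divergence well. Realignment and the deletion filter remove most indel artefacts, while the depth ceiling removes many collapsed copies. Any remainder should be a small bump near 50% frequency.

The filters also discard real data. Requiring depth of 20–60 in all 13 plants will lose many sites, and the margin applies only to variable ones. This can lower absolute diversity, but the two classes are interleaved on the same reads, so their relative shapes should change little.

Plotted as proportions over minor allele counts of 1 to 13, both spectra should therefore decline from a singleton peak, with the nonsynonymous one declining more steeply. At neutral equilibrium, the synonymous spectrum would have about 27% singletons and 14% doubletons, flattening to about 4% per class, with 2% in the last. Population growth or linked selection could skew both towards rare alleles. The nonsynonymous bars should stand higher at singletons, perhaps by roughly five to fifteen percentage points, cross over within the next few classes, and lie lower at intermediate frequencies.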